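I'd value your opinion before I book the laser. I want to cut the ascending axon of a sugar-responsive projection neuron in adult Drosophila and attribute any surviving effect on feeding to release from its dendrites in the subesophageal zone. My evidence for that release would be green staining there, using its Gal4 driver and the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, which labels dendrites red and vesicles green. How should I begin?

Begin with your premise. Adult brains carrying this stock show subesophageal green with various taste projection drivers, whether the neurons receive or terminate there, so yours need not mean release. Stain several driverless reporter brains beside yours, matching copy number and microscope settings. Pursue only green clearly beyond their range at that spot. Then try a third-color membrane marker, checking in single planes that the green follows your dendrites. Require the same branches to carry tagged Bruchpilot-short, another release-site label, also controlled without Gal4. Book the laser once both tests pass.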